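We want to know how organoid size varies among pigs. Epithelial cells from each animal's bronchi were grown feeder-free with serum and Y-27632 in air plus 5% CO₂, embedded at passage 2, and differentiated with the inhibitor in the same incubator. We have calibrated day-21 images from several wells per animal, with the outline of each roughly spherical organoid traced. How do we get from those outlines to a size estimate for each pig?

An organoid's outline reflects its growth only if the structure has held together, and that ability can depend on how its founding cells were expanded. Pig airway cells kept at ambient oxygen for some thirty passages give organoids that nearly always break apart, so expansion of that length calls for 2% O₂. These cells were embedded at passage 2 with Y-27632, a stage at which oxygen history makes little difference. The ordinary geometric calculation therefore applies.

A sphere of diameter d projects a circle of area A = πd²/4. Rearranging gives d = 2√(A/π). Obtain A by multiplying the number of pixels inside each outline by the area of one pixel, and then calculate d.

Organoids in one well share their matrix and medium, so summarize each well by its median diameter. Wells from one pig share an isolation, so average those medians to obtain that animal's estimate. Report the spread among wells beside it, which lets readers compare differences between pigs with variation in culture.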